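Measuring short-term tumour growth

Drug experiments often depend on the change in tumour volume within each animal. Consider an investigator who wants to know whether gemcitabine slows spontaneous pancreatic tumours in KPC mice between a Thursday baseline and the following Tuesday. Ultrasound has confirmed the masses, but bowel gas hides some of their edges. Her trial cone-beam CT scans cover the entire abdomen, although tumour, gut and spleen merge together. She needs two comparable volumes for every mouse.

A growth estimate requires a visible boundary on both dates, and one intravenous injection of Fenestra LC can supply it. This liver agent is easily dismissed because dense stroma restricts early delivery. Given a day, however, it collects in KPC tumours, producing a patchwork that ranges from kidney to liver intensity. Neither extra projections nor intravenous iohexol will reveal the mass.

The investigator should give the supplier's dose on Wednesday and scan 24 hours later, using, for example, 60 kV, 0.8 mA and 1440 projections. She distinguishes the mass from liver and spleen by its form and location, then traces its outer edge, enclosing the faint areas. On Tuesday she checks for residual contrast before considering another dose. Volume is voxel count multiplied by voxel volume, and fold growth is final volume divided by baseline volume.

By day six, enhancement is strongest at the rim. Counting only bright voxels could thus mistake a changing contrast pattern for a drug response. The technique rests on sparse qualitative evidence, so volumes should be checked at dissection in treated and control animals.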